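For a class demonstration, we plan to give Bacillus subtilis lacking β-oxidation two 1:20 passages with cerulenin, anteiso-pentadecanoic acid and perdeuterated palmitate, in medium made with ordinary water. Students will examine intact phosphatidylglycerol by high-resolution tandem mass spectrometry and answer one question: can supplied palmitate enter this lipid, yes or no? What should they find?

Best answer: A short run of transfers invites caution, because dilution accounts for old molecules and overlooks any that are still being produced. Two passages predict 0.25% native chains, yet clearance and adaptation can take five to eight, perhaps owing to incomplete shutdown of synthesis. Your spectra may well include native lipids.

For that to mislead the class, the answer would have to depend on those lipids being absent, or they would have to mimic the product. You are asking only whether incorporation happens. Cells in ordinary water cannot build perdeuterated palmitate, so finding it within a phospholipid proves the point, whatever else is present.

Expect a yes. Keep your two passages, and have the students look for mass-shifted phosphatidylglycerol that releases deuterated palmitate on fragmentation.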